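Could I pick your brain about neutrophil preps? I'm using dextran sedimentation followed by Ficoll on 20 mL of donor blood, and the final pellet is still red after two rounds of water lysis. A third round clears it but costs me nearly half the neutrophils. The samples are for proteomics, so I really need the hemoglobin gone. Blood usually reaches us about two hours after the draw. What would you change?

I'd replace the third lysis with magnetic red cell depletion using anti-CD235a (glycophorin A) beads. Do one water lysis, then deplete what remains. This spares the neutrophils repeated osmotic shocks and should also remove ghosts, which contribute red cell proteins even when the pellet looks white. Your two-hour delay is fine if the blood travels at room temperature.

Two lyses should normally be enough, though, so check these in order:

1. Too many red cells may be coming through the dextran. Mix blood 1:1 with 3% dextran 500 in saline, leave it upright for 20 to 30 minutes at room temperature, and stop collecting a few millimeters above the interface.
2. The water may not be reaching every cell. Remove all the Ficoll and fully loosen the pellet, then add 10 mL of cold water, mix for 30 seconds, and immediately add 10 mL of 2x PBS.
3. Some donors' red cells resist hypotonic lysis. Try fresh ammonium chloride buffer for 5 to 10 minutes instead.

To tell these apart, watch the next prep. A distinctly red upper layer after dextran points to carryover, red clumps after lysis suggest poor mixing, and trouble with only certain donors suggests resistance. Split that Ficoll pellet between your current method and one lysis plus beads, then compare yields and cytospins. Expect roughly 20 to 50 million neutrophils in total from 20 mL.

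If it stays red, switch to a whole-blood neutrophil negative selection kit, such as EasySep Direct. It costs more but skips dextran, Ficoll and lysis, and also removes most of the eosinophils your current method retains.

For the proteomics, finish with two or three washes in cold, protein-free PBS without calcium or magnesium at 300 g, since bead buffers often contain BSA. Change tubes for the last wash, then lyse in hot SDS with protease inhibitors, if your cleanup tolerates SDS, because neutrophil proteases work very quickly.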